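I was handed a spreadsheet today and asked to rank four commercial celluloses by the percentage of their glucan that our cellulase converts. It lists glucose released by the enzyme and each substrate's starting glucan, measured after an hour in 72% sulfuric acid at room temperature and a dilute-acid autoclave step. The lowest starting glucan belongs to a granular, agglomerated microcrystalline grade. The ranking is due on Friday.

Every conversion divides by starting glucan, so I need to trust that first. Those granules may have outlasted the acid treatment, shrinking my denominator and exaggerating digestibility. Ordinary crystallinity would not reassure me.

I'll ball-mill and dry a portion for composition analysis, then swell it for four hours at room temperature beside one-hour tubes, since the longer time is not well established. If glucose climbs while xylose and mannose hold, I'll use the new glucan value for the ranking. I'll also check recovery against dry weight and disclose whatever remains unexplained.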